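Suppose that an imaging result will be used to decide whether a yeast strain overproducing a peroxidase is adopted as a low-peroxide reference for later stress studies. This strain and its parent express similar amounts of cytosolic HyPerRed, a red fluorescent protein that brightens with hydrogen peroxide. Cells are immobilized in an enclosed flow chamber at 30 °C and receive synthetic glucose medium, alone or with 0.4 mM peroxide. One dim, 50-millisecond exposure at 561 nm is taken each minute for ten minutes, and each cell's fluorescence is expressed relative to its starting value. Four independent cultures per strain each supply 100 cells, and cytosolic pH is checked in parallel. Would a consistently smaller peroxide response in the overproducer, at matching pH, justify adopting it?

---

HyPerRed responds to pH as well as peroxide, because protonation dims its chromophore. Greater acidification in the overproducer could therefore imitate better peroxide removal, but the comparison is conditional on matching cytosolic pH, which removes that explanation. The sensor also consumes a little peroxide as it reports. With similar amounts in both strains, that buffering is shared and should not create a difference.

Excitation light can bleach the protein, switch it between brightness states or generate oxidants. Here, ten or eleven exposures of 50 milliseconds total about half a second of dim illumination. Flavins absorb very little at 561 nm, and troublesome photoactivation of this family of red sensors is mainly driven by blue light. Any remaining drift would appear in the cells receiving medium alone.

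An enclosed chamber could restrict oxygen, which the chromophore needs to mature, and cells could deplete the peroxide around them. Over ten minutes, though, we are mostly watching protein that has already matured, while flow replenishes oxygen, glucose and peroxide. Both strains receive the same medium, so any reaction between its ingredients and peroxide affects their doses equally.

The extra peroxidase may also draw on the cellular reductants that reset the sensor. If that left HyPerRed largely oxidized at rest, dividing by starting fluorescence would give a misleadingly small rise. But a peroxidase consumes reductant only as fast as peroxide arrives, which is slowly in unstressed cells, and glucose sustains NADPH regeneration. We would expect an equally or more reduced starting sensor, leaving at least as much room to brighten. During the challenge, slower resetting would enlarge the response, so it would work against the result in question.

A smaller response that holds across the four independent cultures would give us good confidence that the overproducer keeps cytosolic peroxide lower under this challenge. That would justify adopting it as the reference, as proposed.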